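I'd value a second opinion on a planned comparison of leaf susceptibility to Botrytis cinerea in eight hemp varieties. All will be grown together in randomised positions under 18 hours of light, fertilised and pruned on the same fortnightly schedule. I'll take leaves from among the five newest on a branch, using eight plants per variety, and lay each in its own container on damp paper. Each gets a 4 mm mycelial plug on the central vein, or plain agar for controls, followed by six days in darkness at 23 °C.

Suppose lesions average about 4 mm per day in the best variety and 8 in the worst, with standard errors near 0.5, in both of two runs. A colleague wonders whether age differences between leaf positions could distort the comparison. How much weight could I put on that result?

The obvious reading is that the varieties differ in leaf susceptibility, with lesions spreading about twice as fast in the worst as in the best. The gap is 4 mm per day and its standard error is roughly 0.7, so it amounts to between five and six standard errors. That is convincing even after allowing for picking the extremes of eight varieties, and you would have seen it twice.

Leaf age can affect Botrytis lesions, particularly when senescent leaves are compared with young ones. To explain this result, though, the sampled leaves would have to be consistently older in one variety than another, by enough to double lesion growth in both runs. Your design leaves little room for that. Taking only the five newest leaves restricts every variety to young growth, and the shared pruning schedule keeps that growth broadly similar in age. Randomised positions and common feeding even out growing conditions, while 18 hours of light keeps photoperiod-sensitive hemp vegetative.

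There will still be some difference between the first and fifth leaf. With the same sampling rule across eight plants per variety, that mainly adds scatter, which is already included in your standard errors. Modest differences in how quickly varieties produce leaves might nudge their means, but are very unlikely to create a twofold gap.

The straightforward reading therefore holds. Varieties separated by only about 1 mm per day cannot be confidently ordered at this precision, but you can put considerable weight on the contrast between the extremes. In this detached-leaf assay, the best variety is substantially less susceptible, with lesions expanding at about half the rate of the worst.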